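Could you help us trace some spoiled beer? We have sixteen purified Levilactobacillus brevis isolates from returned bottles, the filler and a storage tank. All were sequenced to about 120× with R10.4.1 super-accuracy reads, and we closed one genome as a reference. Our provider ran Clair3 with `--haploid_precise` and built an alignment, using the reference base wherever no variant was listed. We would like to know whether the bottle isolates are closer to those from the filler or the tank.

What stands out is that reference bases were filled in after `--haploid_precise`. Clair3 can tag a genuine SNP as heterozygous and omit it, so a bottle isolate may appear to differ from its true source. If all carriers lose the SNP, the filler and tank may instead look alike. Please do not ask for all heterozygous calls back, as the false ones would outnumber the gains.

1. Have the provider add BCFtools calls from the same alignments. This can expose positions Clair3 never listed.
2. Filter the two sets individually, beginning around 0.8 allele frequency, with quality limits suited to each caller's scores.
3. Take the union of sites and read off base counts in all sixteen isolates. Use N unless one base clearly wins on both strands.
4. Retain repeats with unique alignments and typical coverage.
5. Draw a tree per caller, and leave the source open if they conflict. Check close decisions with polished assemblies.

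Support for this approach is indirect and comes from other bacteria, so confirm a few isolates with Illumina.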